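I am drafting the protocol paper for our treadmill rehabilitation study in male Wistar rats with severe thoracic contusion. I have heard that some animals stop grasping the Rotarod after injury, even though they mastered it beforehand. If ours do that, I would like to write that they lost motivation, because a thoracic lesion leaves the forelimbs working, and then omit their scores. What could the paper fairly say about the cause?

You can say plainly that it happens, in as many as a third to a half of such rats, whatever their treatment. The cause is unsettled. Unwillingness is plausible, as the lesion lies below the forelimb segments, but so is insufficient trunk and hindlimb support, particularly as rats get heavier. Watching a rat fail to grasp does not decide between them.

Suitable wording would be: "Trials without a forepaw grasp will be classed as non-attempts, which may reflect unwillingness or inability."

Commit in the protocol to blinded video scoring of grasping, separate from latency, and to a fixed number of retries. Report non-attempts per group and week, and show whether your conclusion holds with and without their zeros.

You may write that refusal is likely if these rats do well on retries, or match those that stay on in that week's BBB score, weight, pain signs and cage-lid grip. Only then try treating persistent non-attempts as missing. If they are mainly the heavy or low-scoring animals, omission risks bias, so report that pattern and retain their zeros.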